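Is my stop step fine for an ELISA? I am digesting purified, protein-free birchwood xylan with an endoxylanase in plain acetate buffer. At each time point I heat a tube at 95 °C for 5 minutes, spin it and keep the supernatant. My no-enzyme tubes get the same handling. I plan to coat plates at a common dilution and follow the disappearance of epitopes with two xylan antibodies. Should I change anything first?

**Best answer:** Keep your heat stop. It becomes a problem when you profile liquid from un-pretreated plant biomass, where brief heating can remove much of the arabinogalactan and rhamnogalacturonan-I signal, probably because protein-linked glycans precipitate. For those samples you would chill, clarify and freeze instead.

Your substrate is purified, protein-free xylan, so you have no such glycans to lose, and inactivating the enzyme usefully fixes each time point. Heat, spin and coat as planned. Expect the signal to fall, since short fragments do not stick to plates, and confirm hydrolysis with a reducing-sugar assay.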